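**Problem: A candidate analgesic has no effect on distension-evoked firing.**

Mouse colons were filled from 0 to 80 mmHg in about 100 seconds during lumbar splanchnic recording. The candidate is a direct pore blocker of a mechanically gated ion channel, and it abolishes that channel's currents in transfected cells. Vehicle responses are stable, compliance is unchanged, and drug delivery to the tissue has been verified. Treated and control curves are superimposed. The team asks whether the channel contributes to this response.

Most people would first check the concentration and exposure time, then compare the curves as recorded. That is the right course here.

Short ramps do mislead when a drug acts through neuropeptide release or NK1 signalling, because the firing they evoke has no detectable substance P component. Such drugs call for a slow fill to 120 mmHg over about 10 minutes. This candidate, however, directly blocks a mechanically gated channel. Mechanotransduction operates throughout a brief ramp, so the existing stimulus already engages the process being tested.

Keep the 0-80 mmHg protocol. Confirm that the concentration and pretreatment time were sufficient to block the channel. Subtract resting firing, then compare the pressure-response curves and their areas with vehicle, giving a confidence interval for the difference.

If exposure was adequate and the interval is narrow around zero, report that blocking this channel does not measurably reduce whole-nerve firing under these conditions. Other channels may carry the response. There is no reason to repeat the work with prolonged distension or to add an NK1 antagonist group.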